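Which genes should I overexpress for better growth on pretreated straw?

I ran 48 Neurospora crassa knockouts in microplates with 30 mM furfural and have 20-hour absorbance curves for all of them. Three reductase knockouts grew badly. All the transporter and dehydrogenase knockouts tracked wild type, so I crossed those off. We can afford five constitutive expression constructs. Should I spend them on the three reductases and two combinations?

Best answer: Put the crossed-off genes back before ordering. A knockout can track wild type in wells yet struggle on furfural agar, and such a gene may still improve tolerance when constitutively expressed. Nobody knows how common this is, so check your own 48.

Calibrate on wild type, then run everything in liquid and on agar at zero, moderate and strong doses, probably 0, 30 and 60 mM. Use one carbon source, equal inocula and three independent replicates. Follow colony radii for several days, allowing nearly two for growth to start at the top dose.

Fit extension rates after that pause. Divide each knockout's treated/untreated rate ratio by the same ratio for concurrent wild type. A result below one points to sensitivity. Keep separate columns for agar delay, liquid lag and endpoint inhibition, and retain anything reproducibly worse than the wild-type scatter in any column.

For those hits, count germination at four and six hours, complement wherever the defect appeared, and retest on your straw. Choose your five constructs from that list.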